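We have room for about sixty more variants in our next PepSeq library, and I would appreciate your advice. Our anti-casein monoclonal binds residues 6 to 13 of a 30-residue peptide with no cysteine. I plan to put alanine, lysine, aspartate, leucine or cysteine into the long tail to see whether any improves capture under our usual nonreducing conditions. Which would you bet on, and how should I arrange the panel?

My only directional bet is that cysteine will reduce capture. Dimer formation sounds helpful, but a single cysteine usually costs enrichment in PepSeq, however distant the epitope. The other four may produce large gains or losses at individual sites, with none reliably favourable.

Place all five at the same twelve tail positions and run them in triplicate beside wild type. For each amino acid, examine the median and spread of variant Z divided by wild-type Z. This separates residue effects from position effects and tests the cysteine prediction, whose supporting evidence is still slim.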